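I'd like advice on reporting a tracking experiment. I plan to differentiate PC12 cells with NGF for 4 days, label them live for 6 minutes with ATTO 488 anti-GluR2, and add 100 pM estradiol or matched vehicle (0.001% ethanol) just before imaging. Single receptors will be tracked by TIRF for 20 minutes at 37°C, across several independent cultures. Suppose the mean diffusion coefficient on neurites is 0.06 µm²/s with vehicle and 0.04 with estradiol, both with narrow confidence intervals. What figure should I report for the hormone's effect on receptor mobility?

Standard TIRF tracking assumes a flat membrane lying against the coverslip. A neurite is curved and narrow, so motion around its circumference is foreshortened and receptors can leave the illuminated zone. This can lower the apparent diffusion coefficient, with projection alone costing up to roughly half on a very thin tube. Both groups share that geometry, however, so it largely cancels in the ratio. To create the observed difference, 100 pM estradiol would have to remodel neurites substantially within minutes, which is unlikely. At these speeds, receptors move only roughly 0.1 µm per video frame, so both groups should be readily trackable.

The comparison also assumes that the solvent leaves the membrane essentially undisturbed. Ethanol at 0.001% is about 0.17 mM, roughly a hundredfold below the concentrations usually needed for appreciable effects on membrane fluidity or receptor function. It is also matched between groups, so it is not a credible explanation for a one-third difference.

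Report that 100 pM estradiol reduced the mean diffusion coefficient of GluR2-containing receptors on neurites by about 33%, from 0.06 to 0.04 µm²/s. This is a decrease of 0.02 µm²/s, or a ratio of about 0.67 relative to vehicle. Give the confidence interval for that ratio across independent cultures, and describe the absolute values as apparent two-dimensional coefficients measured over the 20 minutes after addition.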